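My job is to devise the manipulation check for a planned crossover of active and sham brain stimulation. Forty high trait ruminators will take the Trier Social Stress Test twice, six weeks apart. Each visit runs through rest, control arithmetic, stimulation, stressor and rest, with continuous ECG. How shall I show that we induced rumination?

We're counting on a renewed dose to do what the first did, yet effects often shrink with exposure while other signs persist. Lung cells grown for weeks in chromate can hold much less chromium than on day one, for unknown reasons, although their growth remains depressed.

Heart rate could fool me as that poor growth would. It can rise at both visits, along with stress and negative affect, while reliable rumination increases over an early baseline go from roughly 40% to almost none. A third of our people might even end reliably lower, though scores can drop before the stressor begins.

I'll therefore measure rumination itself three times: after the opening rest, immediately before the stressor and after a matched closing rest. For each visit, I'll tally reliable rises and falls from both baselines before calling the induction failed or reversed.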